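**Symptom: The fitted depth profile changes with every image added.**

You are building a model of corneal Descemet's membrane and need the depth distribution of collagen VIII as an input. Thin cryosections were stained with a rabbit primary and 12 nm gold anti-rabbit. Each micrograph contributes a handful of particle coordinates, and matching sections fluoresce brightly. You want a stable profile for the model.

**Likely cause:** Too little gold is reaching primaries inside the tightly packed matrix. Smoothing cannot recover the missing label.

**Remedy:** Stain fresh sections in three layers, blocking with IgG-free BSA and washing between antibodies. Follow the primary with unconjugated goat anti-rabbit for two to three hours, then gold anti-goat at roughly 1:15 for two hours. The middle antibody may penetrate better and give gold more to bind. Improvement is not assured, so compare counts with your original staining and a no-primary section before refitting. Leave features only 10–20 nm apart unresolved.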